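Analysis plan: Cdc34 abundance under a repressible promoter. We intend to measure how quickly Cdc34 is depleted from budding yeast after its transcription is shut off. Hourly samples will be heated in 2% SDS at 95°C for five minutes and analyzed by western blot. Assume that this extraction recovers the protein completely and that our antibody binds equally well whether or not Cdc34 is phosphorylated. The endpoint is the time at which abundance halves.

Hot SDS suits this endpoint. It would be the wrong choice for detecting Cdc34 phosphoserine 97, whose phospho-specific band is absent from such extracts and visible after glass-bead lysis. Our antibody counts Cdc34 regardless of phosphorylation, and recovery is complete, so that loss cannot affect the measurement.

We will quantify unsaturated bands, normalize each to a total-protein stain, and express the values relative to time zero. The halving time will be read from that curve, with all samples extracted in hot SDS as planned.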